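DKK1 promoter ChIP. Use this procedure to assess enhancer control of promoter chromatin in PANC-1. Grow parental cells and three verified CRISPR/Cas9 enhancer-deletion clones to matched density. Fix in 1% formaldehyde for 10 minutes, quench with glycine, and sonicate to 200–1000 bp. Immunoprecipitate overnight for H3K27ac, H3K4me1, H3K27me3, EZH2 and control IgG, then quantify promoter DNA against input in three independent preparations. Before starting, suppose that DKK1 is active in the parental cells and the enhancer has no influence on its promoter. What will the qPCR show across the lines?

An active promoter carries acetylated nucleosomes and little Polycomb repression. H3K4me1 is usually modest there, since H3K4me3 dominates near the start site, although fragments of this length can capture some flanking signal. If the enhancer has no influence on the promoter, deleting it leaves this state intact, and normalising to input corrects for differences in the chromatin supplied.

The qPCR will therefore show the same profile in parental cells and all three clones, within ordinary clonal and preparation scatter: H3K27ac strongly enriched over IgG, H3K4me1 low to moderate, and H3K27me3 and EZH2 at or near IgG background.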